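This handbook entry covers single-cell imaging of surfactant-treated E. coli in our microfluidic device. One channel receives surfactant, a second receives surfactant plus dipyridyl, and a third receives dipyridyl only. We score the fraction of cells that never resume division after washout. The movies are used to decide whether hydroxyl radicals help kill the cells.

1. Image the radical probe hydroxyphenyl fluorescein under every treatment, including solvent and no-dye controls. Dipyridyl that is harmless alone can raise radical signal, DNA damage and death during membrane stress.
2. Record absent rescue as inconclusive unless fluorescence fell in the combined channel relative to surfactant alone, because otherwise suppression is unproven.
3. Repeat without chelator in an anaerobic chamber, using anaerobic starters and oxygen-purged medium. Undiminished killing shows that reactive oxygen is not required.
4. Recheck each new surfactant, because evidence for this reversal is narrow and dipyridyl does protect against some membrane-active agents.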